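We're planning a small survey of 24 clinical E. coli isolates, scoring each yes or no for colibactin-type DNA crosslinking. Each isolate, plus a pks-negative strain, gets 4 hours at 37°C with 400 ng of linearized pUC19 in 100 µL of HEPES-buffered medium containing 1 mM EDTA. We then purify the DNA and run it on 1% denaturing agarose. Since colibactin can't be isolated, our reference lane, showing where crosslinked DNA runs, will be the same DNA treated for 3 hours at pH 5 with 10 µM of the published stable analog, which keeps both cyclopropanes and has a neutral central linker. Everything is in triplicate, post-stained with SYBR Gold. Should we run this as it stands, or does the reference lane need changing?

The reference lane is made with a different compound from the one your isolates produce, so I would start there. A neutral linker could change how tightly the analog binds and which sequences it prefers, which would matter if you were comparing potency or mapping sites. Your gel only asks whether the two strands stay together under denaturation. Both cyclopropanes are present to make that link, and one crosslink anywhere in linear pUC19 is enough. The linker's mass and charge are negligible beside nearly 2,700 base pairs, so the band should run in essentially the same place.

The reference also sits at pH 5, while the samples are in HEPES. Acid promotes depurination, and abasic sites can break during alkaline denaturation. But three hours at that mild acidity should damage only a small fraction of molecules this size, and mild acid favours cyclopropane opening. Heavy alkylation could also cause some breakage, since you have roughly 6 µM base pairs against 10 µM analog. That would weaken the band or add a smear beneath it, without moving the surviving full-length crosslinked DNA. You need its position, so the difference in dose and incubation time does little harm.

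Then there are the live bacteria, which the reference never meets. They could degrade the plasmid or contribute DNA of their own that SYBR Gold would stain. The EDTA restrains metal-dependent nucleases, and a badly degraded sample would reveal itself by losing the single-stranded band too, so it would not pass as a clean negative. Chromosomal DNA should run high or as a smear, unlike a discrete band aligned with your marker. Could medium carryover or incomplete denaturation mimic a crosslink? The DNA is purified first, and the pks-negative strain goes through the same incubation and workup, so that lane would expose a general problem of this kind.

None of these differences undermines a position marker for a yes or no score. I am confident the reference lane is suitable, so run the survey as it stands.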